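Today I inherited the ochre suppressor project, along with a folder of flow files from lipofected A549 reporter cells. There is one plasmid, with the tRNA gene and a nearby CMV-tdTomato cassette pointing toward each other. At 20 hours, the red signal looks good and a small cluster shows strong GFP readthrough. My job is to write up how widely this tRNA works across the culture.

Cells turn green when Pol III supplies enough suppressor, and here it shares a template with strong Pol II transcription. That can thin the positives severalfold, to under 2% at this time point, while sparing their brightness and the red signal. I could be blaming the tRNA for its vector. Going tandem is unlikely to help. I will remove the CMV cassette, transfect matched copies with and without a separate marker, and compare green percentages among all live cells against the original. Evidence across cell lines is lacking, so I need that answer before writing.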